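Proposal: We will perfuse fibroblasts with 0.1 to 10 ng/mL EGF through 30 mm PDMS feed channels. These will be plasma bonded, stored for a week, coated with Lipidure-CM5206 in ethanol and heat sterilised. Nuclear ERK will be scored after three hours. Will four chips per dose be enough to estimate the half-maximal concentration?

Review: Every dose depends on a film that is simply dried onto its support. Where the carrier liquid barely swells that support, the film probably gains little foothold and may not stay to do its job. Ethanol hardly swells PDMS, so your feed channels could strip EGF from the medium. All four chips would then overestimate the half-maximal concentration together, however closely they agreed.

This polymer, applied from pure ethanol, can leave PDMS adsorbing protein much as untreated walls do. Please apply it at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, which gives blocking that survives ethanol washing and heat sterilisation, probably because chains become trapped as the swollen surface shrinks. Coat briefly in a fume hood, avoid the cell area, and dry to constant mass. The evidence is limited to albumin, so measure outlet EGF at your lowest dose, then set the replicate number from a pilot on those chips.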